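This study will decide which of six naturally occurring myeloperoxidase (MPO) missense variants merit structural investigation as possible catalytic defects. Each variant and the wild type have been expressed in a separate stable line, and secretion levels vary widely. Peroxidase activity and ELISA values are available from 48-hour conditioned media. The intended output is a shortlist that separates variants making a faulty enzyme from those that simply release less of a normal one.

MPO in conditioned medium is a mixture of working enzyme and enzyme irreversibly inactivated by hydrogen peroxide from the cells and light-exposed medium. An ELISA counts both. The inactive share varies among lines and is probably largest in low expressors, so a poorly secreted variant could be wrongly shortlisted as catalytically defective. We will therefore base selection on new cultures protected by catalase throughout secretion.

**Dose.** Each line will be titrated from about 0.5 µM catalase, a tolerated starting point with no claim to being optimal. We will use one concentration at which specific activity has leveled off in all seven lines.

**Culture.** Cells will be kept in light-shielded complete medium, replaced with fresh catalase-containing medium at 24 hours. The two daily harvests will be analyzed separately. Controls will comprise each line without catalase and untransfected cells with it.

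**Collection.** Harvests will receive 50 nM catalase and 1 mM PMSF before centrifugation and storage at −80°C. Where MPO is too dilute, 7 mL will be diluted twofold in pH 7.3 buffer containing catalase, bound to 50 µL of SP-Sepharose, washed with 200 mM NaCl, eluted with 1 M NaCl, and dialyzed.

**Assays.** MPO will be captured on high-binding plates coated with 2 µg/mL polyclonal antibody. Washing will remove interfering serum and peroxide-consuming catalase before 30–45 minutes of TMB development. The ELISA will occupy separate wells because the activity reaction can destroy antigen. One purified MPO stock will calibrate activity (4–250 ng/mL) and antigen (0.5–30 ng/mL).

**Decision.** The endpoint is 100 × active MPO / total MPO. We will first verify that protected wild type approaches the standard. Variants will be shortlisted only if their deficit persists at saturating catalase. Deficits that vanish with protection will be attributed to peroxide exposure.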